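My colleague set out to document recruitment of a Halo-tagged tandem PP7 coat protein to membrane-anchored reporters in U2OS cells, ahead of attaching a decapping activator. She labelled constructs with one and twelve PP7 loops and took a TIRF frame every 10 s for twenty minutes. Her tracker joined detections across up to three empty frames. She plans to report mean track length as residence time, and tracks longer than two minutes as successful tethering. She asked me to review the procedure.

Reacquire the one-loop cells with frames about 0.3 s apart. Although its in vitro affinity is nanomolar, this protein stays on a loop for only about 3.6 s on average in these cells, and the same loop is filled again and again. Frames 10 s apart miss most visits, and her tracker joins unrelated molecules. Its track lengths largely reflect reoccupation, and no reanalysis will recover the missing frames.

For the new movies, she should use about 1 nM Halo ligand and 100 ms exposures, then adjust the interval to a tenth of the pilot dwell or less. She should segment on and off states with minimal bridging and fit the on-time distribution, accounting for the detection limit and truncated tracks. The twelve-loop construct cannot serve here, because overlapping visits produce a steady signal. One-loop spots should also be her single-molecule brightness standard.

Two controls will show what ends a visit. Bleaching would shorten dwell as laser power rises, whereas a loop with roughly tenfold weaker affinity should shorten true binding. If only the mutation has much effect and the RNA remains visible, she can read signal loss as dissociation.

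Tethering needs its own movies, since the two-minute rule rejects functional reporters. She should label with about 100 nM bright far-red ligand and record every 2 s for 5 min, with 500 ms for protein and 300 ms for RNA. An mRNA is positive if it colocalises for 8 s or more at least once. She should report fractions for cells with more than 15 mRNAs and add a no-loop control. Roughly half should score with one loop, nearly all with twelve and almost none without. These are not occupancies, and the cutoff must stay out of the dwell analysis, where it would remove about nine tenths of visits.

The reason for the fast exchange is unknown, so she should remeasure once the activator is attached.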